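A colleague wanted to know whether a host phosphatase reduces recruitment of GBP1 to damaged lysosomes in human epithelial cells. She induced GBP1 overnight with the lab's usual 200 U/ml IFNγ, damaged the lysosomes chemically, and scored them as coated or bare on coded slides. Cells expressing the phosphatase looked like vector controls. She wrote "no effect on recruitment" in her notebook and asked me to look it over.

Her conclusion is premature. Strong induction may supply enough GBP1 to swamp the phosphatase, and a lysosome that loses half its coat still counts as coated. She should titrate IFNγ from 0.1 to 200 U/ml in control cells, including an untreated well, then repeat the comparison at the lowest dose giving reliable recruitment, alongside her usual dose. She should outline lysosomes with an independent marker and measure background-subtracted GBP1 intensity on each at one unsaturated exposure. I would accept her negative if intensities also matched across the doses where recruitment is still rising.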